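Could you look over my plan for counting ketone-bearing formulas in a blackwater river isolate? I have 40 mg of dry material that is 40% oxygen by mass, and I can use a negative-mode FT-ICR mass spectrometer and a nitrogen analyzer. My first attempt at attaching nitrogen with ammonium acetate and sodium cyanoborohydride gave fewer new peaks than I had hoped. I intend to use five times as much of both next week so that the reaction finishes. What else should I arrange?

Adding excess reagent is the usual way to finish a reaction, but it assumes that the yield levels off. With river organic matter, going fivefold above the best dose can cost about half the nitrogen-containing signal. Your first attempt could therefore have had too little reagent or too much. This behavior is unexplained and has been examined in little material, so find your own optimum.

1. Calculate millimoles of oxygen as milligrams times oxygen fraction, divided by 16. Your 2 mg portions each contain 0.05 mmol.
2. Prepare replicates at ammonium/hydride equivalents of 0/0, 2/0.4, 10/2 and 50/10. The 10/2 vials need 38.5 mg of ammonium acetate and 6.3 mg of cyanoborohydride.
3. Dissolve each portion in 1 mL of anhydrous methanol under argon, without molecular sieves. Add the acetate, wait 30 minutes, and add the hydride. Stir for 48 hours at room temperature.
4. Evaporate and redissolve at pH 2 in a fume hood, because hydrogen cyanide can evolve. Perform solid-phase extraction, then measure spectra and extracted nitrogen.
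5. Choose the dose at which nitrogen-containing signal and extracted nitrogen both peak. Check that roughly nine in ten new formulas contain nitrogen.
6. If conversion is insufficient, extend that dose to 168 hours. Expect lower carbon recovery and only modestly more ketone-bearing ions.
7. Search for gains of 1.0316 Da per ketone, up to three. Accept products whose product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start near 1.5 and raise it until control-versus-control detections are below 1% of treated-versus-control detections.

Report an approximate lower bound, since surviving precursors can include both unreacted ketones and ketone-free isomers. Aldehydes also react, so call the result ketone-specific only if they are scarce. Ordinary ammonium acetate will do unless you want NMR confirmation, which requires nitrogen-15.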